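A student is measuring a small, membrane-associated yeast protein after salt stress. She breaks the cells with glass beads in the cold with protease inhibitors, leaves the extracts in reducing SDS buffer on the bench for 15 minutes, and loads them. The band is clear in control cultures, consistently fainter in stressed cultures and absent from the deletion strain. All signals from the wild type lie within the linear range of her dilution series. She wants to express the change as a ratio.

A band's intensity reflects the amount loaded, the target's abundance and its recovery during preparation. Boiling can sharply reduce recovery of even small membrane-associated proteins, so a missing band in boiled extract calls for an unheated aliquot alongside. These extracts were never heated, which excludes that loss.

The ordinary calculation therefore follows. Dividing background-subtracted intensity B by total lane protein T removes loading, and dividing by the control cancels the shared detection factor:

Relative abundance = (B/T) stressed ÷ (B/T) control.

She should calculate this for each independent pair of cultures and report the average and spread.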